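Does a fading stain mean that its target has gone? In mouse eggs recovering from DNA damage without microtubules, the TUNEL stain for DNA breaks can fade while damage persists. The chromosomes become disorganised, probably shutting out the labelling enzyme. Whenever a reagent must reach into a larger structure, poor access can pass for low abundance.

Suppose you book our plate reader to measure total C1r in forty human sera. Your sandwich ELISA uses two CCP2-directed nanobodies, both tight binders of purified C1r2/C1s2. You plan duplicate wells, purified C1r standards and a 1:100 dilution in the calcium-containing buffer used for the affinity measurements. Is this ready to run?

Your reagents also have to reach into a structure, since nearly all serum C1r is packed with C1s and C1q in the calcium-dependent C1 complex. The epitopes correspond to the breaks, and C1 to the chromosome. Free standards could give a handsome curve while your sera read nearly blank. The eggs need a different assay, but your obstacle can simply be dismantled.

We ask you to change the diluent first. Nanobodies that bind the purified tetramer tightly can miss serum C1r even at 1:100, probably because whole C1 conceals their sites. Omit calcium, and add 1 mL of 0.5 M EDTA per 100 mL of PBS containing 0.05% Tween-20 and 0.5% BSA. Use this for samples and standards. On your first plate, include one serum and purified C1r with and without EDTA, and look for a gain confined to serum.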